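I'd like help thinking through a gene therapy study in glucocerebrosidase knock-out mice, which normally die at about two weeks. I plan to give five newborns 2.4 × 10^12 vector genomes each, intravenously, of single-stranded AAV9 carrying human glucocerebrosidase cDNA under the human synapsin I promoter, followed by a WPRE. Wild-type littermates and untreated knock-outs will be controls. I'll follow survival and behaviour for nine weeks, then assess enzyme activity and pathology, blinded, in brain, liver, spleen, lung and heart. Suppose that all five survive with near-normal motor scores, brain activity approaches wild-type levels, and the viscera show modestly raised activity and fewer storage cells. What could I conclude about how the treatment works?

The mechanistic argument depends on synapsin I confining expression to neurons. That reputation comes mainly from neural cultures and injections into brain, where the promoter only has to favour neurons over neighbouring glia. It relies on other tissues receiving little vector, so that weak background transcription goes unnoticed. Your pups will receive roughly 1.5 × 10^15 genomes per kilogram intravenously, and liver and heart will take up far more per cell than brain. Slight promoter leak, helped by transcription from the AAV terminal repeats and by the WPRE, could then produce appreciable enzyme, even after growth dilutes the liver's vector.

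It would not take much to matter. The knock-out background is very low, and a modest fraction of normal glucocerebrosidase activity can reduce storage. Leak is therefore a realistic explanation for the whole visceral effect. Transduced autonomic nerves within the organs, or uptake of enzyme released elsewhere, could also contribute, although this enzyme is not efficiently secreted. An organ homogenate cannot distinguish these sources.

Your untreated knock-outs will also die about seven weeks before the treated mice are examined. Storage generally increases with age, so that mismatch is unlikely to manufacture the improvement, but it prevents you from saying how complete the visceral correction is.

You could conclude that systemic treatment restores brain activity, prevents early death through nine weeks and partly improves visceral disease. Neuronal correction is the likeliest reason for survival, since these mice die of neurodegeneration. You could not conclude that neuronal expression alone produces all the benefits, or that brain-derived enzyme corrects the viscera, where I would expect some local expression. To resolve this, measure vector genomes and DNase-controlled human transcript in each organ, and localise the RNA in situ alongside neuronal, macrophage and parenchymal markers. Testing whether neuronal expression is sufficient would require tighter restriction, such as a lower intracerebroventricular dose with peripheral expression shown to be negligible.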